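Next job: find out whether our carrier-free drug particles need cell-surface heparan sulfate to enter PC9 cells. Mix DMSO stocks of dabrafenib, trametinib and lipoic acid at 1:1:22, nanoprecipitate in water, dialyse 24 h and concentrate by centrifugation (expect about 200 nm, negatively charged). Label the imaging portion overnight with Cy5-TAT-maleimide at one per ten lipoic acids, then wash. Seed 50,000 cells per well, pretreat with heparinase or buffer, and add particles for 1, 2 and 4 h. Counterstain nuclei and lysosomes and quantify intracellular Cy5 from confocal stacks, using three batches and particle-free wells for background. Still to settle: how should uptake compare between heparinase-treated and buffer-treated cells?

Let's ride along with one particle. After dialysis, it is about 200 nm across and covered in lipoic acid carboxylates, so negatively charged heparan sulfate should tend to repel it. Then it spends a night with Cy5-TAT-maleimide. TAT carries about eight positive charges, so at one per ten lipoic acids we offer nearly as much positive charge as the particle's entire supply of acid groups, concentrated at its surface. Even partial attachment could neutralise or reverse that surface.

Could Cy5 itself alter entry? Cyanine dyes can promote membrane association, but that is probably minor here and would not readily explain heparinase sensitivity. The peptide matters much more, because TAT binds heparan sulfate strongly and uses it to bring cargo into cells. Within minutes of reaching a buffer-treated cell, our coated particle sticks to those chains and begins being endocytosed. On a heparinase-treated cell, it finds far fewer footholds. The particle we image has acquired the very property we wanted to test.

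Does the label stay aboard? Maleimide needs a free thiol, and intact lipoic acid is a disulfide. Unless some rings have opened, much of the peptide may be held electrostatically, surviving the wash but coming off in medium. Released Cy5-TAT also enters through heparan sulfate, and particle-free wells won't reveal that.

So we should expect less intracellular Cy5 after heparinase, probably at all three times, but that would reflect TAT and would not show that the drug particles need heparan sulfate. The unlabelled particles may well be unaffected. To find out, we should repeat the comparison with unlabelled particles and measure cellular dabrafenib and trametinib by LC-MS, alongside a free-drug control for leakage. For imaging, we can incorporate a trace of peptide-free dye, checking dye retention, size and zeta potential, and keep Cy5-TAT as a positive control for the heparinase treatment.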